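A mouse testis sampled a week after induced gene deletion may suggest that the deletion barely worked. If sperm precursors need the gene, however, the deficient cells may already have died, probably without replacement, leaving mainly those that escaped.

Two T cell receptors can likewise seem equally sensitive after a night of stimulation, because the weaker response catches up as the stronger reaches its ceiling. In each case time removes the contrast, and replication at the same endpoint cannot restore it.

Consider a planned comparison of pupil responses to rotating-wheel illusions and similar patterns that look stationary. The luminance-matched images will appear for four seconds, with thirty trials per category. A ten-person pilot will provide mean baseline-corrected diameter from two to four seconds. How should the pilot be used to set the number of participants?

The calculation rests on a delayed readout, so it inherits any shrinkage of the effect before that readout begins. Here pupil recovery does what cell death and catching up do above. Illusions can cause a constriction that emerges at about 350–500 ms and starts to recede around one second. The proposed score could therefore demand a needlessly large sample, or make the project seem hopeless.

Settle the outcome before calculating power, and retain the period often rejected as light reflex. Use the full four-second mean as the primary score, with prespecified means before and after two seconds, since long averages dilute transients. Add the slope over roughly 400–650 ms. Match the control patterns in contrast and spatial frequency before piloting, so that those features do not inflate the effect. Then size the study from the within-person differences in full mean and early slope, and their variability.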